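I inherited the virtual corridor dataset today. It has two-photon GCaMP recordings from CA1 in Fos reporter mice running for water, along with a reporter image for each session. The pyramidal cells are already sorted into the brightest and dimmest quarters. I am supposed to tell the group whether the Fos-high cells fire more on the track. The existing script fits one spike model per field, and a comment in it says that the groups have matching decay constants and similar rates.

I need to know what one spike looks like in each group before I believe those rates. Fos-induced CA1 pyramidal cells in slices respond to the same spikes with smaller transients than uninduced cells. Their kinetics and intrinsic electrophysiology are similar, so the matching decay constants tell me nothing about this. A single model per field is probably missing Fos-high spikes, and "similar rates" actually leans towards those cells firing more, or firing differently.

Today I can break the traces down into transient rate, amplitude, duration and integral. I should look hardest at the last two, because during navigation extra Fos-high signal can come mainly from longer transients.

I can't look up a correction, since none is established and the evidence is slim and confined to slices. Getting a number will take these steps.

1. I will use our line, GCaMP and expression method, and image induced and uninduced neighbours while holding them in current clamp.
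2. I will evoke counted spikes, including bursts, and compare peak ΔF/F, integral and decay count by count.
3. I will divide the Fos-high integral per spike by the Fos-low integral per spike and call that g.
4. If the integral scales roughly linearly, I will divide the track's high-to-low ratio of integrated ΔF/F per second by g. Supposing g were 0.85, equal signals would mean about 18% more spikes. My error bars must include variation between mice in both ratios, and if g shifts with count I will quote a range.
5. I will degrade the calibration traces to track-level noise, run the inherited script, and compare the proportion of spikes it finds in each group. Its threshold could be making things worse.

For now, I will tell the group that inferred rates are alike but true Fos-high rates may be higher, given the smaller response per spike ex vivo. Only electrophysiology in running mice could separate spike number from pattern.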